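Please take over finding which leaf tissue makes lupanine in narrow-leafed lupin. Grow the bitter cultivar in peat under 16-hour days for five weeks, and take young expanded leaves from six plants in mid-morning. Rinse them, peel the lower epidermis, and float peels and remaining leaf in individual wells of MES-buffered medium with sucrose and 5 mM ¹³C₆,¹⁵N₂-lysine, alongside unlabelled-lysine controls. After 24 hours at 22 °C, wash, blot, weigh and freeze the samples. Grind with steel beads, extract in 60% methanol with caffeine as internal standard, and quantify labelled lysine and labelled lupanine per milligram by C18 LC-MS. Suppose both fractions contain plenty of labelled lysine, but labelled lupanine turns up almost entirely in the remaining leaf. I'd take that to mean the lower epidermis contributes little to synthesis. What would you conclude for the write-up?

Finding labelled lysine in both fractions argues against a simple failure of precursor delivery. The isotope also separates new lupanine from the large existing pool, and your unlabelled controls cover overlapping signals. Differences in ion suppression or tissue weight could distort the comparison, although they are unlikely to explain an almost complete absence from the peels.

The larger question is whether the peel remains working epidermis. Peeling suits plants such as Commelina, whose epidermis separates readily from the mesophyll. Narrow lupin leaflets cannot be assumed to do so, and stripping may rupture most pavement cells while sparing the tougher guard cells. Those survivors could accumulate lysine, with more retained in walls and damaged cells after washing. Making lupanine demands much more, including functioning plastids, where lysine decarboxylase acts, and several subsequent enzymes. Plenty of labelled lysine therefore does not show that the peel could still make alkaloid. Damaged cells could also lose any product to the medium.

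Meanwhile, the remaining leaf still carries its upper epidermis, intact and supported by mesophyll. If the epidermis were the only site of synthesis, that surface could make labelled lupanine while the injured lower peel made none. You would see exactly the result you describe, just as you would if the mesophyll were responsible. The comparison cannot separate these opposite explanations.

For the write-up, I would say that leaves lacking their lower epidermis converted lysine to lupanine, while isolated peels retained little labelled product, leaving the site of synthesis unresolved. Before assigning a tissue, I would add one experiment that avoids peeling, localising lysine decarboxylase transcripts by in situ hybridisation in sections of intact young leaves. That would show where the pathway probably begins, across both surfaces, mesophyll and veins. I cannot tell how badly these peels would be damaged, but I am confident that concluding the lower epidermis contributes little risks dismissing a tissue that makes lupanine in the plant.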